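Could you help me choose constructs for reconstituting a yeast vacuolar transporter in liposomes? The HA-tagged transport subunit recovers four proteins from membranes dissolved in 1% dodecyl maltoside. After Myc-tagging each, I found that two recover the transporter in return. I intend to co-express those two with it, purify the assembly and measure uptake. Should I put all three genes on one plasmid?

Settle the gene list before the plasmid layout. A real subunit may fail to bring down its bait, so your design could omit something needed for transport.

First, separate mildly solubilized crude membranes by native PAGE, with all four candidates beside the transporter, and probe for HA and Myc. Give each antibody an untagged yeast lane, because anti-HA can light up a large band that resembles a complex.

Next, repeat with decreasing dodecyl maltoside, from your current 1% to 0.08% or below. Even a sharp transporter band may represent an assembly stripped of one component. Do this before you drop a candidate, label it a loose partner or move its tag. The series will also guide your purification buffer.

Then clone every candidate that repeatedly travels with the transporter and co-precipitates above negative controls in at least one direction.

Labs disagree about how much detergent causes losses, and this approach may not suit every complex. Confirm that yours survives the gel, and check doubtful bands in a strain lacking a known subunit.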